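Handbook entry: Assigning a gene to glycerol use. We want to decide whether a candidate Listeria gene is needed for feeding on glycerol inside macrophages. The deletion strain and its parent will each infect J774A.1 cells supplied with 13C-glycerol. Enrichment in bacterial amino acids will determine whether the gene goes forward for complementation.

1. Grow the macrophages with glucose for three days to keep them healthy.
2. Just before infection, change to glucose-free RPMI with 20 mM [U-13C3]glycerol, which labels wild-type bacteria clearly. Even 2.5 mM glucose leaves host and bacterial amino acids unlabelled, so both strains would look defective.
3. Keep glucose out until harvest at six hours. Monitor host viability, since that interval is not guaranteed harmless.
4. Analyse host and bacterial protein separately to locate the label.
5. Judge the deletion only if the parent labels, and state the conclusion for glucose-deprived cells.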